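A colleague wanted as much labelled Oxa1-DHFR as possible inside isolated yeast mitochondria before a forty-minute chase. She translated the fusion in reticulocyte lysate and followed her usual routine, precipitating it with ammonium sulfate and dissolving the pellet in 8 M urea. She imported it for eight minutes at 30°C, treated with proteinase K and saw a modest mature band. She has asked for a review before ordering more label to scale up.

Before scaling up, she should try dropping the precipitation and urea. With strong presequences such as Oxa1, this treatment can decrease import despite unfolding DHFR, probably because it removes targeting factors present in the lysate. She should add the undiluted translation directly to prewarmed, energised mitochondria and mix immediately. To confirm the choice, she can split one translation, import it both ways for eight minutes, and compare absolute protease-protected mature signal against controls lacking membrane potential. Urea is worth keeping only for substrates that demonstrably gain from it.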